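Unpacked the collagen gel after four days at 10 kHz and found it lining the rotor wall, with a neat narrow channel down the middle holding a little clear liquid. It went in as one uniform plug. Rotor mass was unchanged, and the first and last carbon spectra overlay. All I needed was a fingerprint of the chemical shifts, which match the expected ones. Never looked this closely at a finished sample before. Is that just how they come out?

Yes, that is how soft, wet gels normally come out. A rotor at 10 kHz is an ultracentrifuge, generating several hundred thousand g at the wall. The denser collagen packs outwards, and the liquid squeezed from it collects along the axis with any trapped air.

The unchanged mass shows that the seal held, and the matching first and last spectra show that nothing affecting your fingerprint changed during the run. With the shifts also where you expected, you can use the data as they are, and there is no need to repeat anything. Just report the spinning rate, duration and temperature as usual.

If you want to keep the material, store it cold and sealed with its liquid or a little buffer, though it may not swell back fully. Use a fresh piece for any mechanical tests or imaging, since this one has been compacted.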